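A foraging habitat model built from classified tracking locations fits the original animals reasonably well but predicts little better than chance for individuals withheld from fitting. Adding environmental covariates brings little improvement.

Most likely, individuals use or encounter different habitats, so the pooled relationship transfers poorly. Start by fitting each animal separately and comparing coefficients.

1. If responses differ, use random slopes, weight animals comparably, and include interactions with sex, colony or habitat availability.
2. If performance also collapses on withheld time blocks from the original animals, suspect overfitting to autocorrelated locations. Simplify the model and tune it by leaving out whole individuals.
3. If foraging labels disagree with dives, acceleration or observations, correct the classification first. If a pooled hidden Markov model labels some animals' winding stretches as transit, try a second search state, since they may simply search more broadly.
4. If background points include unreachable habitat, resample within each animal's range or use step selection.

Should prediction remain poor, site fidelity or transient prey may matter more than mapped habitat. Report individual patterns and limit inference to the sampled animals.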